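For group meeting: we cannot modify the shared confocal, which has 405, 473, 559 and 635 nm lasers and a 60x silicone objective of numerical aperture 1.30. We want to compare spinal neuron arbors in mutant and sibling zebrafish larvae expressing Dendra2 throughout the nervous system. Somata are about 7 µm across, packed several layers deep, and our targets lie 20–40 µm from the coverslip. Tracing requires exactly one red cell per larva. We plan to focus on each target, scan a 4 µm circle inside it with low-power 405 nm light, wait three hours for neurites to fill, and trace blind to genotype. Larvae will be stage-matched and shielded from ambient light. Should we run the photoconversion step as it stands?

Let's start with the 405 nm light and see where it ends up. A 4 µm circle fits inside a 7 µm soma, so sideways there is room to spare, and at 20–40 µm deep a silicone objective should still focus well. But the light has to cross the cells above the target, and most of it carries on through the cells below. Conversion at 405 nm takes a single photon, so it happens all along that path. The pinhole only restricts what we see.

Does the high aperture spread the light enough? It helps, but the next cell begins only about 3.5 µm from the focal plane. If the beam there covers a patch 10–15 µm wide, the average dose is still around a tenth of the target's, and more as we push the target towards saturation. Lower power for longer leaves that ratio unchanged. Since every neuron expresses Dendra2, I'd expect faintly red neighbors and passing axons.

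Then the red protein spreads for three hours. The target's signal dilutes into fine branches, which may become hard to distinguish from those of a neighbor. Shielding and blinding won't prevent that, and different cell packing in mutants could turn it into an apparent phenotype.

So we need conversion that falls off more steeply with depth, using the lasers we have. Dendra2 has a second route, primed conversion, in which blue light creates a short-lived intermediate and red or near-infrared light turns that into the red form. Your 473 and 635 nm lines should drive it, although 635 nm is less efficient than near-infrared. Below saturation, the rate depends on the product of the two intensities, so it should concentrate at their shared focus even with both beams following the ordinary light path. Too much power would erode that advantage and bleach the protein, and whether the confinement suffices in your tissue still needs checking.

I wouldn't run the 405 nm step. Scan the same circle with 473 and 635 nm simultaneously, first using a few spare larvae to find the lowest powers that give traceable arbors. Then take a 559 nm z-stack through each converted region, and trace only larvae with exactly one red soma.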